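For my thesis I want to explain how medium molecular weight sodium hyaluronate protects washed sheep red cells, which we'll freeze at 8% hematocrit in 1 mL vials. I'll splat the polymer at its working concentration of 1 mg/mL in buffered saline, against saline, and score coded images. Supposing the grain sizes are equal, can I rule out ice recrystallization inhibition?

**Best answer:** Biased crystal picking is the usual objection, but coding the images deals with it. I'm more concerned that your assay leaves out part of the system you want to explain. Ingredients can behave differently together, so a negative for one in isolation needn't hold for the mixture.

Here the missing part is the cells. Hyaluronate alone leaves grain size essentially unchanged, but with sheep red cells at your density, expect grains roughly 40% smaller. The evidence is limited and the reason unsettled, but you could be discarding a mechanism that operates in your vials.

So no: an additive that is inactive without cells can still inhibit with them. Run saline, polymer, cells, and polymer plus cells, with both cell groups at 8% and at least three independent replicates. Divide each polymer group's grain size by its own control's. If the ratio with cells is clearly below both one and the cell-free ratio, report inhibition in the presence of cells that may contribute to protection.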